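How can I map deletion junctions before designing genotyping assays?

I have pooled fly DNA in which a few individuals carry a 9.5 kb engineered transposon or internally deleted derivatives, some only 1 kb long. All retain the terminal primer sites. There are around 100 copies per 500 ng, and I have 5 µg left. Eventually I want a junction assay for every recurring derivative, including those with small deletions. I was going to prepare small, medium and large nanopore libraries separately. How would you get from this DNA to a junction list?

Start with all sizes together, and divide the main PCR into four purified rounds of ten cycles. Your small deletions lie in the longest molecules, and sorting scarce DNA by size risks losing them.

Separate libraries look necessary if you raise a guessed ratio of short to long amplification gains to the fortieth power. That predicts a thousands-fold excess of short products, but it magnifies every error in the guess and ignores the restarts. With purified rounds, expect bands up to full length. Fresh reagents and removal of primer artifacts are the likely reasons.

1. Prepare six independent 50 µl reactions, each with 500 ng of DNA, LongAmp Taq and outer primers. Run six cycles and clean with 1.0× beads.
2. Tag both ends in two cycles with nested primers bearing unique molecular identifiers (UMIs) and universal tails. Clean with 0.9× beads in a buffer favoring fragments above 1.5–2 kb, and watch later that your smallest forms persist.
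3. Amplify all the tagged material with universal primers for ten cycles, with ten-minute extensions at 65°C.
4. **Clean with 1.0× beads, elute in 30 µl, and put 10 µl into fresh mix. Continue until you have completed four rounds.**
5. Look for a broad band pattern, remembering that brightness reflects mass. Calculate ligation input as fmol ≈ 1,515 × ng / mean bp.
6. Sequence with filters that admit your shortest derivative. Group by UMI pair, remove chimeric pairings, and aim for about 15 reads per consensus.
7. Merge similarly sized sequences above 99.5% identity, then align them to the complete transposon. Design assays for junctions found in separate reactions, because several UMIs within one reaction may come from one original copy.

Expect to recover only about a tenth of the input, and note that merging can hide tiny deletions. Support for this schedule comes from human DNA, so pilot it in flies and compare deduplicated lengths with a small limiting-dilution set. Fractionate only if long derivatives are actually missing.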